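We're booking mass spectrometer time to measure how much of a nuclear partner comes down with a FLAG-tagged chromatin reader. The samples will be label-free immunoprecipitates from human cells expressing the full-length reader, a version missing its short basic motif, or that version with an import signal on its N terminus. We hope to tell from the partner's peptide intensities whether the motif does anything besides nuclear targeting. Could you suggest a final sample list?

Add a bait with alanine at the third position of the motif's four-residue import core, and give it no extra signal. Importin relies least on that position, so this mutant has a good chance of staying nuclear. Verify that by immunofluorescence, and switch substitutions if necessary. A poorly associating nuclear paralog, if you have one, supplies the third residue for a second mutant.

A spectrometer measures the same precipitate as a blot, so it inherits the same ambiguity. An added signal can restore partner recovery even though a nuclear point mutant loses nearly all of it. The established case is tagged VIN3 with VAL1, overexpressed in HEK293T cells, and your reader should be checked before you trust its rescue.

Submit replicates of the point mutants, your three baits and FLAG alone from matched inputs, and compare partner intensity relative to recovered bait. Should the mutants match wild type, leave the binding question open. Should a well-expressed nuclear mutant lose the partner, targeting is not the full explanation, and your next experiment is purified binding with and without importins.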